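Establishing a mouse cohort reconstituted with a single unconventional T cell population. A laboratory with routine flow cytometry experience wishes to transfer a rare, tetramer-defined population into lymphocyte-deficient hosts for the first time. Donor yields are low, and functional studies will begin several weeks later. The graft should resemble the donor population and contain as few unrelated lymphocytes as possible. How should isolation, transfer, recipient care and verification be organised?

Use magnetic enrichment followed by a stringent sort, transfer the cells fresh, and pilot the whole schedule in three or four hosts. The main risk is that a few conventional T cells expand disproportionately in an empty host.

1. Choose sex-matched, congenically marked donors on the host background. Rag knockouts suit most studies. Rag2/Il2rg knockouts are better if host NK cells and ILCs would confound the result, but they largely lack lymph nodes.

2. Pool donors from one relevant tissue, because subsets differ between organs. Do a practice isolation to establish yield, allowing for losing half during purification, and record the starting phenotype.

3. Enrich with tetramer-PE and anti-PE beads, or deplete unwanted lineages. Keep cells cold outside the staining step. For iNKT or MAIT cells, pretreating donors with an ARTC2-blocking nanobody can improve survival.

4. Sort live, single, dump-negative, CD3+, tetramer+ cells in purity mode, gating against a control tetramer. Use a 100 µm nozzle and serum-coated collection tubes, and aim for at least 98% on reanalysis.

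5. Inject intravenously in 100 to 200 µl PBS. A reasonable starting range is 10,000 to 100,000 cells per host, without irradiation. Distribute each preparation across experimental groups and keep untransferred controls.

6. Use barrier housing and mix groups across cages to limit microbiota effects. Weigh at least weekly, since weight loss or diarrhoea can signal colitis from contaminating CD4 T cells.

7. Check blood at two and four weeks, then tissues at the intended study date, because blood can miss resident populations. Measure absolute numbers, tetramer-negative donor cells, subsets and cytokine production against fresh donor cells, as expansion itself can alter phenotype.

If contaminants grow out, add a second sort and accept the lower yield. For lung MAIT cells in Rag2/Il2rg knockouts, you can instead give 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and again on day 5 or 6, starting studies at least two weeks after transfer. This clears conventional T cells, while the MAIT graft expands with its subsets largely preserved, even though many of its cells express CD4 or CD8. Other populations bearing these targets may be distorted, so check numbers and subsets against untreated recipients first. If numbers are inadequate, expand cells in the donors or in culture before the final sort, accepting a more activated graft.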